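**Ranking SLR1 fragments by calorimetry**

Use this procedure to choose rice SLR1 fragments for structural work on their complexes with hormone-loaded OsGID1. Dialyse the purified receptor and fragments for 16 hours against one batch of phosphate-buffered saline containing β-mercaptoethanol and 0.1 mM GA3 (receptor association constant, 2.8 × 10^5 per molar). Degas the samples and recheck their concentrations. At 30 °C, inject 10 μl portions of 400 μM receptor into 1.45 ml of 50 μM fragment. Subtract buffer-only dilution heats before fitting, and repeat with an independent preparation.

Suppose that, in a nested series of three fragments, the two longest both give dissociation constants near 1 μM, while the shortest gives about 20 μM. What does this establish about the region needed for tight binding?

The calorimeter responds to all heat released or absorbed on injection, so hormone binding could in principle masquerade as fragment binding. The stated association constant corresponds to a dissociation constant of about 3.6 μM. Dialysis against an ample bath holds free GA3 near 100 μM, even with 400 μM receptor, giving roughly 97% occupancy. Both solutions share that free concentration, so injection causes little redistribution. Loading the remaining 3% could add a little heat but could not create a twentyfold difference between fragments. Without fragment binding, only small, nearly constant dilution heats would appear, and the blank would remove them.

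The weaker curve also needs to be measurable. Cell concentration divided by dissociation constant is about 50 for the longer fragments and 2.5 for the shortest. The first is ideal, while the second gives a shallow curve that may not reach saturation. The 20 μM value is therefore less precise, perhaps by roughly twofold, but is readily distinguished from 1 μM. A partly inactive preparation would mainly lower the fitted stoichiometry.

The result establishes that the middle fragment contains what is needed for the tight binding seen in this series, and that the extra sequence in the longest adds no detectable affinity. The segment removed to make the shortest contributes about twentyfold, or 1.8 kcal/mol at 30 °C, although the remainder still binds. Whether that segment contacts OsGID1 directly or stabilizes the binding conformation remains open, as does the exact minimal boundary. The middle fragment is the sensible choice for structural work.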